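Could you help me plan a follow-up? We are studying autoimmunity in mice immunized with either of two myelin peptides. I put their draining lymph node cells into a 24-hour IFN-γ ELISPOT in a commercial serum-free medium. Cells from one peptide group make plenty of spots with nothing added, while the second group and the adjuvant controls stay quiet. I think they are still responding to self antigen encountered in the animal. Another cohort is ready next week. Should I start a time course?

First find out whether the spots depend on your culture medium. Its ingredients may stimulate cells primed by only one of your peptides, and a time course would repeat that artifact at every point.

Next week, divide each animal's cells, controls included, between your commercial medium and RPMI with no serum, albumin or replacement. Add 2 mM glutamine, 0.1 mM nonessential amino acids, and routine amounts of pyruvate and penicillin-streptomycin to the RPMI. Give both arms matching peptide, irrelevant peptide and no peptide. Start at 20 µg/mL and 400,000 cells per well, and do not exceed 24 hours.

Protein-free RPMI supports short spleen assays, but experience is limited and may not transfer to lymph nodes. Run splenocytes alongside, measure viability, and include mitogen wells.

For each mouse, examine background and the increase produced by matching peptide. If only background disappears in RPMI, attribute it to the medium and use RPMI for the whole study. If the peptide response also disappears, check cell health. If background remains in both arms, your hypothesis is still unproven but worth that time course.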